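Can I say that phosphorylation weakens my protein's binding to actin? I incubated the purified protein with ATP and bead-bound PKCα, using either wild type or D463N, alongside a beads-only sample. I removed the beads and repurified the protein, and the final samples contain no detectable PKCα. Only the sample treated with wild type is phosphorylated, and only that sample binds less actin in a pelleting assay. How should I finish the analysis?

Yes, that is the right reading, and your controls suit it.

There is a known concern with D463N, which applies when it is asked to replace PKCα in cells. Although primed, it binds ATP over 1,000-fold more weakly than wild type and behaves differently. D463H is just as inactive, yet it copies or exaggerates wild-type behavior. A failed D463N rescue could thus reflect a lost non-catalytic function, and you would need to compare inactive substitutions with measured ATP affinities. Not every lab sees the same pattern, so test it yourself if you ever move to rescue experiments.

In your experiment, the kinase is gone before actin is added. It cannot act as a scaffold or binding partner during the measurement, and you have directly detected the modification it left behind. You can finish with a standard binding analysis.

1. Quantify the phosphorylated fraction by intact mass spectrometry or a phosphate-affinity gel, since partial modification can understate the effect.

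2. Pre-spin all three samples to remove aggregates, then match their protein concentrations and buffers.

3. Titrate filamentous actin against a fixed, low concentration of your protein. Include a tube without actin for each sample.

4. Calculate the bound fraction as pellet/(pellet + supernatant), correcting for material that sediments without actin.

5. Fit bound fraction = Bmax × [actin]/(Kd + [actin]), using free actin. If binding appreciably depletes the actin, use the quadratic binding equation. If a curve does not approach saturation, give a lower bound on Kd.

6. Repeat with independent phosphorylation reactions and report the affinities with their uncertainty. The D463N and beads-only samples should agree.

You can then write that phosphorylation by PKCα reduces actin binding in vitro. Adding D463H would only supply another unphosphorylated sample, so there is no reason to make it for this figure.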